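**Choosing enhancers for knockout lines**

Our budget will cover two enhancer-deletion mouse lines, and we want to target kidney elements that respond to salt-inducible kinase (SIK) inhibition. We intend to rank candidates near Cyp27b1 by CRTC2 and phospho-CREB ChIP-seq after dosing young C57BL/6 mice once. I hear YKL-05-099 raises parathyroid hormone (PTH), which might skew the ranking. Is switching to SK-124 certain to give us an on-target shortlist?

It's the better bet, but it isn't a guarantee. SK-124 recruits CRTC2 to those enhancers without YKL-05-099's PTH rise or the phospho-CREB gain that probably follows from it. Experience differs among labs, though, so test PTH against matched vehicle at half an hour, one hour, three hours and harvest.

Keep YKL-05-099 as a comparator, because responses to both drugs are probably on-target, although they may be indirect. Rank by CRTC2 recruitment, and spend your two lines on enhancers that respond to both inhibitors, including in mice whose PTH stays level.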